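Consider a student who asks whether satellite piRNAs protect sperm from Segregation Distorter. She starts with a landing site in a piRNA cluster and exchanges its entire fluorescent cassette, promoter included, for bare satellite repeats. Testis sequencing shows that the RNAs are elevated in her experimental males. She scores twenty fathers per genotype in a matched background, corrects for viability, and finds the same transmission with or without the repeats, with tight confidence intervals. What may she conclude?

You would hesitate if a strong marker promoter remained in the cluster, since limited evidence suggests that it can mask an effect despite elevated RNAs. You would then excise it and retest. But look at her exchange: the promoter left when the repeats arrived. She can go ahead and report no detectable protection at this dose against this haplotype. Should she later seek corroboration from the native satellite by removing Kipferl, she must first show, with replicated sequencing, that its small RNAs rise in testes of that genotype.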